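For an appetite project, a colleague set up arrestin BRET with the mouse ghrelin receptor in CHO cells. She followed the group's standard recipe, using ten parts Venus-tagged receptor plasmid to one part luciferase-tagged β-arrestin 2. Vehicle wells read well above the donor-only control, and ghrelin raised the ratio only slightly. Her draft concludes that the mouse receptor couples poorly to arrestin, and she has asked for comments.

The ghrelin receptor is known for constitutive activity, and here it is in excess with an already raised baseline. Arrestin may be bound before ghrelin arrives, so a small increment cannot establish poor coupling. Such masking occurs with tagged P2Y1 in HEK293T cells, but it needs checking for her construct in CHO cells.

I recommend repeating the transfection with receptor plasmid in roughly threefold steps from 1,000 down to 1 ng per six-well dish well. Arrestin should stay constant, starting at 100 ng, with empty vector making up the difference. Each batch needs vehicle, saturating ghrelin and a ghrelin receptor inverse agonist. Using acceptor/donor emission ratios, she should subtract donor-only from vehicle for the baseline, and vehicle from ligand for each response.

If overexpression is responsible, the inverse agonist will lower BRET at the top doses. Further down, the baseline will sink and the ghrelin response will grow, with donor luminescence unchanged. She should judge coupling at the dose giving the greatest reproducible ghrelin response, and hold the conclusion until then.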